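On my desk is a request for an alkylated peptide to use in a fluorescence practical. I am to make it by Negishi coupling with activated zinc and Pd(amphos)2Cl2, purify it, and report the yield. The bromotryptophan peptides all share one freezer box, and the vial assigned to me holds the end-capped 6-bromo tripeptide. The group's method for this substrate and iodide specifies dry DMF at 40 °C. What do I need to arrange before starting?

I pause at the solvent, because neat DMF can be the obstacle with capped bromotryptophan pentapeptides. The 7-bromo ones dissolve poorly in it and often give little product, and DMSO dissolves them and improves their coupling. If my vial held one of those, without methionine, I would use neat anhydrous DMSO. For a poorly soluble 6-bromo pentapeptide, I would start with 3:2 DMF/DMSO.

Mine is the 6-bromo tripeptide, though, and that couples well in neat DMF. Whether DMSO helps the longer peptides through dissolution or through an effect on the metals makes no difference here, because this substrate already gives good product without it. The group's method fits the job.

So I need only the usual supplies. I will degas the peptide solution, put the dried zinc and catalyst under argon, and add solvent, iodide and peptide. I will stir the sealed vial at 40 °C in dry DMF as written, then centrifuge, purify and report the isolated yield.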